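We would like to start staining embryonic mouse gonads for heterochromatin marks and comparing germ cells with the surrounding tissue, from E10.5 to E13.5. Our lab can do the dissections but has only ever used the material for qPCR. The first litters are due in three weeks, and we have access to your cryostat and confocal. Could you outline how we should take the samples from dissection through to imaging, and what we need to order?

I would use fixed cryosections, co-staining each mark with a germ cell marker so that neighbouring somatic cells provide an internal reference. Practise on the first litter, ideally at E12.5 or E13.5.

Dissect in cold PBS. Keep the trunk region at E10.5, when germ cells are still arriving, and take gonads with the mesonephros attached from E11.5. Save tail tissue for sexing by PCR, since the gonads look alike before E12.5. Fix in ice-cold 4% PFA for about three hours, keeping this consistent. Wash three times in PBS, sink in 15% sucrose and then 30% overnight, orient in OCT, freeze on dry ice and store at minus 80°C. A little dye in the OCT beside the tissue helps you find it.

Cut 10 µm sections at about minus 20°C onto charged slides and dry for an hour. Wash in PBS, post-fix in 4% PFA for 30 minutes at 37°C and rinse. Without this, germ cells around E11.5 can falsely appear to lose H3K9me3 and H4K20me3 while their neighbours stain normally. Compare with a 10 minute room temperature post-fix in your first E11.5 run. Heat retrieval is not needed. Permeabilise in 0.3% Triton for 15 minutes, block in 5% donkey serum for an hour, and apply primaries overnight at 4°C in a sealed humid box, starting around 1:500 for histone marks and 1:200 for OCT4. Wash, add secondaries at 1:500 with DAPI for an hour, wash again and mount. Include a no-primary control.

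Take confocal stacks at 63x with fixed, unsaturated settings. Measure germ cell to somatic intensity ratios within each section, using at least three embryos per stage and sex from more than one litter. Confirm differences in nuclear spreads, which stain more consistently. For these, dissociate fresh gonads and dry the cells slowly on slides covered with 1% PFA and 0.15% Triton, pH 9.2.

Order the antibodies now: rabbit anti-H3K9me3, H3K27me3 and H4K20me3 for separate sections, mouse or goat anti-OCT4, and matching cross-adsorbed donkey secondaries. Add TRA98 or a DDX4 antibody from a non-rabbit host for E13.5, when OCT4 starts falling in females. You also need PFA, sucrose, OCT, moulds, charged slides, TrypLE for dissociation, Triton, donkey serum, a hydrophobic pen, DAPI, antifade mountant, number 1.5 coverslips and sexing primers. Book cryostat training before the litters arrive.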